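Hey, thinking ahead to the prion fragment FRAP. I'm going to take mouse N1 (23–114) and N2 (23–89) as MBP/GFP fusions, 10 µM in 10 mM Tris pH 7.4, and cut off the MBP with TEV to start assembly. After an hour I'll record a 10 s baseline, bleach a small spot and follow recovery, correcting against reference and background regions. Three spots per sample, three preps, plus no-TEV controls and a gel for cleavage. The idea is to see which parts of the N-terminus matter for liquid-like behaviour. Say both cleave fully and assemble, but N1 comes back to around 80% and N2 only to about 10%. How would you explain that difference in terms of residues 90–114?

Once TEV removes MBP, each fragment either stays dissolved or enters an assembly, carrying its GFP with it. Complete cleavage excludes retained MBP as the difference, and recovery then reports how much assembled protein can exchange.

During the hour's wait, N2 could pass through a liquid state and harden. That is possible, but both fragments have the same hour, so rapid hardening would itself show that N2 cannot maintain fluidity. It would only undermine a claim that N2 is never liquid, which earlier imaging could address.

At the bleach, a small N2 assembly might lose nearly all its fluorescence, leaving recovery dependent on the dilute phase. Bleaching small interior regions, as planned, makes this unlikely to explain an eightfold gap, while the reference correction handles imaging losses.

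The likeliest explanation is that residues 23–89 suffice for assembly, while residues 90–114 keep the assemblies mobile. That segment adds lysines 100, 103, 105 and 109, which plausibly improve hydration and provide rapidly exchanging electrostatic and cation–π contacts. Without it, contacts among the aromatic-rich repeats persist, giving a gel or aggregate. Thus 90–114 is needed for liquid-like behaviour at one hour in these fusions, and substituting those lysines in N1 would test the mechanism.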